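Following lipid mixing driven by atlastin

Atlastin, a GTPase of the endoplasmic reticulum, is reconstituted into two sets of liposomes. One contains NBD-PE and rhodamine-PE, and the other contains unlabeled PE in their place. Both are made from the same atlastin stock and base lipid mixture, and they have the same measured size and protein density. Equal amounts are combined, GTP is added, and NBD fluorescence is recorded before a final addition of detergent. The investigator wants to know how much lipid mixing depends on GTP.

The standard dequenching analysis is appropriate. Probe placement becomes a concern when the partners differ, as when synaptobrevin liposomes meet syntaxin-1–SNAP-25 liposomes. One partner may then extract dye from the other or fuse more often, and the reaction must be measured with the labels on each side in turn.

Here, both partners carry the same protein at the same density in the same membrane. Moving the dyes to the other set would recreate the original experiment, so a reciprocal pair is unnecessary. Proceed as follows.

1. Equilibrate the mixed liposomes in magnesium-containing buffer at the reaction temperature. Record NBD emission until it is steady, and call this intensity Fᵢ.
2. Add GTP and record the time course, F(t). In parallel, run a sample that receives buffer alone and a protein-free sample that receives GTP.
3. Solubilize each sample and record the final intensity, F₀. Correct for added volume and for any effect of the detergent on NBD emission.
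4. Calculate the normalized signal, S(t) = [F(t) − Fᵢ]/(F₀ − Fᵢ). Subtract the buffer-only trace to obtain the GTP-dependent component, and check that the protein-free trace stays flat.
5. To relate this signal to dye dilution, prepare standards at several dye densities. For each, calculate E = 1 − F/F₀ from the corrected intensities before and after detergent. If every labeled vesicle of density x merged with one equally sized unlabeled vesicle, the signal would be [E(x) − E(x/2)]/E(x).
6. Repeat with independent reconstitutions, and report the initial rate and final amplitude with their variability.

Describe the result as GTP-dependent lipid mixing. The detergent value represents essentially unlimited dye dilution, so a percentage of that value is not a percentage of vesicles fused. Mergers between two labeled vesicles are also invisible. A further claim that the interiors join would need a content assay, but the single labeling arrangement answers the question posed.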